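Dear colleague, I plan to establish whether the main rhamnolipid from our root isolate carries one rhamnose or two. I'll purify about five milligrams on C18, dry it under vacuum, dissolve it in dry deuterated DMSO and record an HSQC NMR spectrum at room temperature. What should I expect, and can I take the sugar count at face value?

The usual nuisance is water obscuring the anomeric signals, but in DMSO its peak lies well away from them.

Counting detachable pieces does invite another doubt, since a harsh step before identification can change the count. Acid meant to remove a protecting group, for example, can also take bromine off a very electron-rich ring. For rhamnolipids, electrospray can apparently add rhamnose as well as remove it, so a weak di-rhamnolipid ion coeluting with a mono-rhamnolipid is suspect, and isn't necessarily its parent.

That requires passage through an ion source, which your material never makes. NMR observes the molecules intact in solution. Expect one anomeric correlation for a mono-rhamnolipid, near 4.6–4.8 ppm and 99–100 ppm, or two anomeric correlations for a di-rhamnolipid. Record the spectrum as planned and report the count that it gives.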